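One screen in miniature gut cultures is meant to find compounds that help a prostaglandin induce repair stem cells. A real helper can look inactive once the cultures settle, probably because it only sustains a growth signal that fades about three days after they are split. Early dosing reveals it.

Another screen sorts fungi for high enzyme secretion. Some improved strains resemble their parent as germlings, probably because the altered processes limit output only under heavy secretion. Sorting after days of induction finds them. In each screen, the convenient condition lacks something that the effect depends on.

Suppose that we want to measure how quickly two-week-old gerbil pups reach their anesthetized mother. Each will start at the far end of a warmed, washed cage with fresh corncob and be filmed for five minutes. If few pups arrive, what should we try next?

The mother is being offered in isolation from her usual context. When a response requires two things together, supplying just one makes it look weak or absent.

| Part | Gut cultures | Fungi | Pups |
|---|---|---|---|
| Sought | Enhancement | Higher output | Approach |
| Convenient condition | Settled cultures | Germlings | Fresh floor |
| Probably missing | Growth signal | Heavy secretion | Nest odor |

We might therefore underrate the pups and abandon a usable test. Both screens are rescued by changing the timing, but waiting longer won't supply a missing smell.

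Mouse pups of about 13 days may mostly freeze on entirely clean bedding, probably through unfamiliarity, and their mother's scent isn't enough to get them moving. Gerbils may differ, so examine the videos. If pups move but arrive late, allow more time. If they stay still, mix 30 cc of their own cage's soiled bedding with 100 cc of clean corncob, spread it evenly, and renew it between pups. Compare this with the fresh floor in several litters, and adopt it if more pups set off.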